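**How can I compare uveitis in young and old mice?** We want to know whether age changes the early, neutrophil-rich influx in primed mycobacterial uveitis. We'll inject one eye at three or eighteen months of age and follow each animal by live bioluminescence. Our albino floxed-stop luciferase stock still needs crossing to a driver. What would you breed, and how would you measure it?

**Best answer:** Start from the fact that you'll be reading one small spot on an intact animal. A marker's reputation for specificity usually comes from comparing isolated cell types, whereas a camera accepts light from any tissue in view. Expression that never mattered in a tube can then overwhelm the spot you care about.

Here the tempting marker is S100A8-Cre. It gives no dependable difference between eyes in living mice, even when about four-fifths of the infiltrate is neutrophils, probably because glowing skin conceals the eye. You could wait eighteen months, see little response at either age, and wrongly decide that age makes no difference.

Breed to LysM-Cre, whose inflamed eye does stand out. Support for that ranking is slim, so test young animals before ageing the rest. At every session, measure both eyes and the fur on the crown, and divide the difference between eyes by the fur flux. Raw change from baseline exaggerates inflammation, since the whole head can brighten. Require a day 2 value above baseline and shams, and, as this driver reports myeloid cells broadly, get the neutrophil share at each age by flow cytometry.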